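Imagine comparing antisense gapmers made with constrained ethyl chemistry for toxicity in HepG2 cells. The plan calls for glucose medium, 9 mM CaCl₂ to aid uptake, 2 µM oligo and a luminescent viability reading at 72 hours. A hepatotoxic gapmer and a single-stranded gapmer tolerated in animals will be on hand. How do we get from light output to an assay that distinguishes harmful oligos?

Light output is background plus signal from living cells, so survival is S = (treated − blank)/(untreated − blank). An assay's separation is therefore D = S(tolerated) − S(hepatotoxic).

Anything that spares cells from the toxic oligo shrinks D. Glucose, compared with galactose, markedly spares calcium-dosed Huh-7 cells from one mouse-hepatotoxic locked nucleic acid gapmer. Whether your cells and chemistry respond alike is an open question, and if so, glucose would conceal toxicity.

Measure D on one plate in glucose medium and matched glucose-free medium with 10 mM galactose, normalizing within each. Once untreated and tolerated wells are healthy, screen in galactose if D is larger there, and otherwise in glucose.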